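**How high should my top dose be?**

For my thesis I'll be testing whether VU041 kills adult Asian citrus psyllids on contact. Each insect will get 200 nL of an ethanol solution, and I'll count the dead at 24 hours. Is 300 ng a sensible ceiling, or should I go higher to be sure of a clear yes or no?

**Best answer:** Keep 300 ng and add 0.01% Tween-80. This surfactant makes topical VU041 over ten times more potent in your species. Without it, even much larger doses can fail, so your clear "no" could be wrong.

Make 100 µL of Tween-80 up to 10 mL in absolute ethanol and dilute a hundredfold in ethanol. Use that for your 1.5 mg/mL top solution, every dilution and the controls, and state the vehicle when you report potency. The benefit is established for this compound and insect, so include it from your first run.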